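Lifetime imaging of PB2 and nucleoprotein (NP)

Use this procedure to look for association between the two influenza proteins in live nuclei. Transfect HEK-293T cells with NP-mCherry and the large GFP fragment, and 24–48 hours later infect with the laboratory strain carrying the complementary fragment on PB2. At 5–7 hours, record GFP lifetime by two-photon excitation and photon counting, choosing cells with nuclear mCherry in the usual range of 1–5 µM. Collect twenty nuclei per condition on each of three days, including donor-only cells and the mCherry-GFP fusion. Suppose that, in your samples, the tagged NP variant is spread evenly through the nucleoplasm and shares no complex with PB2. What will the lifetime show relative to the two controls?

I picture a PB2 molecule made a few hours into infection. Its tag joins the large GFP fragment, the chromophore matures, and the protein collects in the nucleus. Some molecules will still be dark at 5–7 hours, but that costs photons without shortening the lifetime of those that shine. Once excited, each GFP has only a few nanoseconds to transfer energy, and it needs an mCherry within roughly 10 nm to do so.

Could unbound NP-mCherry be that close by chance? At 1–5 µM, acceptors are roughly 70–120 nm apart, compared with a Förster radius of about 5 nm. Diffusion moves the proteins less than a nanometre during the excited state. Substantial bystander transfer requires concentrations approaching millimolar, so I estimate a few tenths of a percent at most, or around 10 picoseconds. Local clustering could change that, but this NP is evenly spread and shares no complex with PB2.

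I also wonder whether the donor's surroundings could mimic transfer. Infection and time on the microscope can alter the cell, and reassembled GFP need not have exactly the lifetime of intact GFP. However, donor-only cells infected and imaged in the same way contain the same reassembled donor and experience the same changes. At this stage the cells should generally be intact, with PB2 in their nuclei, so I see no reason for an appreciable offset between those groups.

I expect the lifetime to match the donor-only control within ordinary scatter, at roughly 2.3–2.6 ns depending on the instrument and GFP variant. It should be clearly longer than that of the mCherry-GFP fusion, where the tethered acceptor will shorten it by perhaps a few tenths of a nanosecond. The procedure should correctly show no detectable FRET between PB2 and this NP variant.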